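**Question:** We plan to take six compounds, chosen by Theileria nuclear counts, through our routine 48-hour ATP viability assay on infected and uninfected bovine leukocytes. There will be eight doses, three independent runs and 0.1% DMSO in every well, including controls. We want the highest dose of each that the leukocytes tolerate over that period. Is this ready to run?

**Best answer:** Solvent toxicity is the usual worry in a dose series, but your DMSO is low and matched throughout.

What made me pause was a host readout in an antiparasitic project. When a signal depends on a further consequence of the activity you want, anything lacking that consequence looks inert. With Theileria, a compound can cut parasite load about as far as buparvaquone does while the host multiplies normally for days, possibly because the surviving parasites suffice. A claim of inactivity therefore needs parasite counts.

That error arises only when host health stands in for parasite survival, though. You are asking what leukocytes tolerate, so their viability is the very quantity you need, and your compounds were selected on the parasite already.

Run it as written. Normalise each line to its own vehicle wells, plot viability against dose, and report the highest tolerated dose at 48 hours for each compound.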